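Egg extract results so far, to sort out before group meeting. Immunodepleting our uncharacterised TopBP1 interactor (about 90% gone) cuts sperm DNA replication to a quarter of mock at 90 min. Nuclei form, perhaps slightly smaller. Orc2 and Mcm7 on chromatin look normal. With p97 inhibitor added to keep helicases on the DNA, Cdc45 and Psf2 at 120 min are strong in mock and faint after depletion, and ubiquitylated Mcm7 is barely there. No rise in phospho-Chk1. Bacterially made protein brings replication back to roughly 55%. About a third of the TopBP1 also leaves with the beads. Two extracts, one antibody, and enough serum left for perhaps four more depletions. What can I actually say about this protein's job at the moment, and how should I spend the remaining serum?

You can say that depletion impairs replication after licensing, probably at CMG assembly. Low ubiquitylated Mcm7 and flat phospho-Chk1 both fit having fewer forks. You can't yet assign that job to your protein, because rescue is partial, TopBP1 is co-depleted, and smaller nuclei could mean poor import. The 120 minute sample also measures accumulated helicases rather than assembly directly.

I'd spend two depletions, one per extract, comparing buffer, your protein, TopBP1 restored to mock levels, and both. Measure replication and chromatin Cdc45 and Psf2 at 30, 45 and 60 minutes without p97 inhibitor, and check import with fluorescent NLS cargo. Rescue requiring your protein despite restored TopBP1 is the key result.

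Use the third with aphidicolin plus caffeine to test assembly independently of elongation. Keep the fourth in reserve, and order another antibody now.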